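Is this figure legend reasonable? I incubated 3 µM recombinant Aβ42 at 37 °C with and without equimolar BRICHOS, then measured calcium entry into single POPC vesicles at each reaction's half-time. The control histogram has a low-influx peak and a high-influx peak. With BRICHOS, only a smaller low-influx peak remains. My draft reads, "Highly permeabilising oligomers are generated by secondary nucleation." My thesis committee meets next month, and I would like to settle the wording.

Write, "BRICHOS abolished high-influx activity, whose origin is unresolved." Even adding "probably" to your version would overreach. Covering fibril surfaces leaves primary nucleation running, so total loss should make you suspect that BRICHOS also inactivates existing oligomers. Your missing peak could be primary, and the surviving peak could be the real secondary product.

Use the month for four checks, scoring each peak separately.

1. Follow the whole reaction at several monomer concentrations. Primary products can rise well ahead of fibril mass, while secondary products should accompany its growth.
2. Bypass primary nucleation with roughly 2% seeds, enough to remove most of the lag. A primary peak should shrink markedly.
3. Substitute a chemically unrelated inhibitor of secondary nucleation. A primary peak should persist while a secondary peak falls.
4. Mix BRICHOS into a sample that already shows both peaks. Suppression there reveals an effect after formation.

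If the high-influx peak appears early, fades with seeding, survives the other inhibitor and succumbs to late BRICHOS, call it mainly primary and neutralised by the chaperone.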